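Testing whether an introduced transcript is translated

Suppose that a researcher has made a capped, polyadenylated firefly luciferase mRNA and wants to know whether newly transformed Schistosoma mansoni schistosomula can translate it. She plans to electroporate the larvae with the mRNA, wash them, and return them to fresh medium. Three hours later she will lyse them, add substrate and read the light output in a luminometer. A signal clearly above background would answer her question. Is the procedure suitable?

The procedure is suitable, although the same handling causes trouble in RNA interference. When these larvae are pulsed with long dsRNA and washed at once, knockdown six days later is weak. Strong silencing depends on dsRNA remaining in the medium, probably because the worms swallow it. Laboratories differ in their results on this point, so anyone attempting knockdown should check a six-day soak against their usual pulse.

Here, however, the molecule is an mRNA and the readout comes within hours. Nothing has to be suppressed for days across a whole population of worms. Enough transcript must simply enter some cells to give detectable light, and the behaviour of long dsRNA gives no reason to leave mRNA in the culture.

The researcher should use RNase-free reagents and divide one batch of larvae into equal samples. Worms pulsed without mRNA will define the background, and worms given mRNA without a pulse will show whether the signal requires electroporation. She should then pulse, wash and measure luminescence at three hours, as planned.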